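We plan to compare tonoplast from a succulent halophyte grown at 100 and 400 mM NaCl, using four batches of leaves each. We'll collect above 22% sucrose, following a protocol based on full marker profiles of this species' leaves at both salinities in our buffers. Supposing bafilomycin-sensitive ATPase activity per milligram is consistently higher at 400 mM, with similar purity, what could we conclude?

Your comparison relies on a fixed boundary to capture a representative sample. Such boundaries go wrong when they encode the properties of some other material. In Salicornia bigelovii shoots, for instance, tonoplast bands at an estimated 26–31% sucrose, and a 22% step taken from other plants misses most of it. There, one has to follow markers along a continuous gradient and place steps around the peak.

That error requires an extrapolation, and you are making none. Your cut comes from marker positions in the same species, tissue, treatments and buffers. Succulence doesn't override those measurements.

Collect the upper band as planned. That result would support the ordinary reading, that tonoplast from the saltier plants has more V-ATPase activity per unit protein.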